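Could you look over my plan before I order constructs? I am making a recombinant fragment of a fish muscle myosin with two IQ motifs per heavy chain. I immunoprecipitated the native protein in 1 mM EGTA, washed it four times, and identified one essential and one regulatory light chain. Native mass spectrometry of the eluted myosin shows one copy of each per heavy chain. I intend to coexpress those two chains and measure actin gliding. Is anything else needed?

A washed immunoprecipitate retains the chains that dissociate slowly. That becomes a problem when the survivors leave some IQ motifs unaccounted for, because calmodulin can wash away in EGTA even though the working motor needs it. Such a gap would call for a parallel calcium pulldown and add-back titrations.

Your eluted myosin has no gap. It carries two chains on two motifs after all four washes, and it came from native tissue, so those partners were not imposed by an expression system. Go ahead with your constructs.

Coexpress the heavy-chain fragment with the essential and regulatory isoforms you identified, making sure the fragment includes both complete motifs. Purify through a tag on the heavy chain, then remove unbound light chains by size exclusion. Run the product beside the native myosin on a gel to confirm that both chains came through in similar proportions. Finally, attach the motor to your coverslips, add fluorescent actin and ATP, and record gliding in your usual buffer. Nothing in these data calls for extra calmodulin.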